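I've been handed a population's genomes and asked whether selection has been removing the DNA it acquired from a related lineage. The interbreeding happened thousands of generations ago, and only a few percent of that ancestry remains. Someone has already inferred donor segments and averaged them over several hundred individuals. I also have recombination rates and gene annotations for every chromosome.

My instinct is to trust that average down to the length of a typical segment. But a segment overlooked in every carrier stays missing however many people were sequenced. With ancestry this old and scarce, I should expect another caller to agree only weakly at tens or hundreds of kilobases, and well only above several megabases.

The mistakes probably have a direction, too. Segments stay longer where recombination is low, making them easier to find. That could drag the ancestry–recombination correlation below zero, while purging would push it above.

So I need several callers, each summarized by mean posterior and by thresholded calls. I'll interpolate everything onto an even grid and run a maximal overlap Haar wavelet transform per chromosome. At each scale I'll correlate the maps with one another, weighting chromosomes by length and jackknifing over them. Recombination comes afterward, with gene density checked as a confounder.

The megabase guideline rests on a single admixture history, so my own comparison sets the cutoff. I'll claim selection only if every version supports it, remembering that callers can share a bias.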